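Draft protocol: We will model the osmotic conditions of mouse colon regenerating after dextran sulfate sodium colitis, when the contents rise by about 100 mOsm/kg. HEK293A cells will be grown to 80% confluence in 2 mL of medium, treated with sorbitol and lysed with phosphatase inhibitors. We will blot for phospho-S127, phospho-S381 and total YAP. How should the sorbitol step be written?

Comments: The open step sets the strength of a stimulus meant to represent a natural one. Weak and strong stimuli can recruit different pathways, so a borrowed dose may change even the direction of a response.

Here the customary 0.2 to 0.5 M sorbitol is at least twice the colon's rise. It increases inhibitory YAP phosphorylation, which would suggest that the healing gut's contents restrain YAP. Yet 0.1 M can decrease phosphorylation and induce target genes, through the kinase OXSR1 and apparently without the high-dose kinase NLK. Laboratories disagree on this, so build in a check:

1. Add 222 µL of 1 M sorbitol, made in medium, to each 2 mL well for a final 0.1 M. Give controls 222 µL of plain medium.
2. Lyse at 20 minutes and look for lower phosphorylation relative to total YAP.
3. Measure CTGF and CYR61 transcripts in parallel wells.
4. Compare 0, 0.05, 0.1, 0.2 and 0.4 M at equal time and density to see whether your cells reverse.
5. Keep the colon model at 0.1 M even if the effect is faint.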